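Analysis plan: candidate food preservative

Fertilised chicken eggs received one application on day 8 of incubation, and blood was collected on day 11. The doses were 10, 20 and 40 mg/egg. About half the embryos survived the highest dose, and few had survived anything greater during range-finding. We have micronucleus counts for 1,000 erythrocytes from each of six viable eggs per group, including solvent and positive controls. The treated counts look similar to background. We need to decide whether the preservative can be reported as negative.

A hasty report would call this run inconclusive because embryos died while counts stayed flat. That combination threatens a false negative when strong toxicity holds the dose below about 1 mg/egg, and it then calls for fresh range-finding with a single day-9 application. These embryos tolerated 40 mg/egg, so the day-8 data will be analysed as usual.

1. Convert each egg's count x to √x + √(x+1), then average within groups.
2. Accept the run if the solvent mean is no higher than its historical mean plus two standard deviations, and the positive control reaches its own historical mean minus two standard deviations.
3. Flag any treated mean above the historical solvent mean plus four standard deviations, or a significant one-sided umbrella Williams test (P < 0.05).
4. Treat a flagged increase as real if it exceeds the historical range and is dose-dependent or reproducible.

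If the run is valid and nothing is flagged, report the preservative as negative up to its toxicity limit. No further eggs are needed.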